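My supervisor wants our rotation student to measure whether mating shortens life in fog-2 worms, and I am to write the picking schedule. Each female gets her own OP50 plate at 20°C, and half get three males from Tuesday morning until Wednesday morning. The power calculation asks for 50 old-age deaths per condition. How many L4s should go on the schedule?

I must divide those 50 deaths by a retention of 0.40–0.45, so I will schedule 125 per condition, with additional pairings for mating failures. Our usual handful of spares would fall far short. Virgins seldom desiccate on the wall, but over half can rupture through the vulva. Mating almost removes that risk, yet even this single day loses about half to internal hatching. Other labs' findings are mixed, so we will first check our own losses, by cause, in a pilot that runs until every worm is dead.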